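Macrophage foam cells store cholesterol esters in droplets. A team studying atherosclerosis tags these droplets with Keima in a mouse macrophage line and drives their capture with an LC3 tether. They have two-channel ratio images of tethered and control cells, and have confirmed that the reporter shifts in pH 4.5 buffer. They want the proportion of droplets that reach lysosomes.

**1. Why might counting acidic droplets mislead?**

Lipid-filled lysosomes may acidify weakly, concealing delivery especially in tethered cells. The buffer test imposes its own pH and misses this.

**2. What should the team measure?**

The effect is uncertain in foam cells, so they should score three-dimensional LAMP1 enclosure in both groups. The fraction inside is (p − b)/(s − b), using the Keima-positive proportions of all (p), free (b) and enclosed (s) droplets. When s is near b, they should count enclosure directly.

**3. What could still be missed?**

Cargo may leave by exocytosis. Increased surface LAMP1 and lipid in the medium would suggest that images understate cumulative delivery.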